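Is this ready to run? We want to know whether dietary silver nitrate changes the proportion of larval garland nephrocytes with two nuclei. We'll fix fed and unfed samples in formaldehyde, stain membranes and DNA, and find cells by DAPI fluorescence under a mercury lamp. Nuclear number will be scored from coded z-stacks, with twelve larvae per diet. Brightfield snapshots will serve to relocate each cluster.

Most people would worry about one nucleus hiding behind another, but your z-stacks cover that.

The plan also gives light-sensitive deposits an uncontrolled amount of illumination, which misleads whenever their colour is taken as a measure of quantity. Silver inclusions in fixed nephrocytes can be yellowish, and about 10 seconds of mercury light through a DAPI filter turns them permanently brown. An uptake comparison therefore needs that exposure given deliberately and equally before photography.

Your result, however, is a count of nuclei. The granules may well brown unevenly while you search, but that cannot add or remove a nucleus in a fixed cell, and nothing is being measured from the snapshots.

Go ahead as written. Search by DAPI, take each stack through the full depth of the cells, and calculate the binucleate fraction for each larva before comparing diets.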